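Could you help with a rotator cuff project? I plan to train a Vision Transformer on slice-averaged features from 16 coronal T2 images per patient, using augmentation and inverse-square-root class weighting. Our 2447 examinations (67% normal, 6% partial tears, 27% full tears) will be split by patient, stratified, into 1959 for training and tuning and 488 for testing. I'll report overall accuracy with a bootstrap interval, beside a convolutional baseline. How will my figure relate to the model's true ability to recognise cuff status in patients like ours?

My first thought is that calling every examination normal would score 67%, so could a good figure conceal a model that detects nothing? That strategy can't exceed 67%. Reaching 85%, for example, requires correctly classifying more than half the tears, even with every normal right. Class weighting also discourages that collapse. The imbalance sets the floor for interpretation without biasing the estimate. It can conceal poor recognition of partial tears, though, since missing all of them costs only six points.

Next I ask what separates the test patients from those you want to generalise to. They come from the same source, have the same class mix and share no patients with training. Slice averaging may dilute a small tear, but that would lower true and measured performance together. Label errors wouldn't necessarily cancel: if the labels are radiology readings, both models could learn the readers' habits and be rewarded for them. Nothing here suggests unusually poor labels, so I'd simply name the reference standard.

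I expect your figure to be an approximately unbiased estimate of overall accuracy against that standard in patients like yours, provided augmentation follows the split and all tuning stays within the 1959. With 488 test examinations and accuracy around 85%, the 95% interval will be roughly three points either side. I'd go ahead, reporting the 67% floor and the confusion matrix alongside it. With only about 29 partial tears in the test set, sensitivity for that class will be uncertain by up to roughly 18 points.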